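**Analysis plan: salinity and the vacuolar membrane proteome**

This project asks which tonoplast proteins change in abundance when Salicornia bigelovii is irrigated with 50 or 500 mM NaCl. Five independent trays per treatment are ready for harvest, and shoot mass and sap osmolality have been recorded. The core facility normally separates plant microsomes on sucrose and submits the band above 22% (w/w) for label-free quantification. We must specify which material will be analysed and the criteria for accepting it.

Marker distribution will define the sample. The facility's usual band would probably miss most tonoplast, whose density in these shoots is put at 1.11–1.13 g/mL (26–31% sucrose). Because this is an inferred range, our measurements will override it.

Homogenization buffers will be matched to sap osmolality with sucrose, with EDTA and magnesium unchanged. Microsomes from each treatment will be resolved on continuous 20–45% gradients (100,000 × g, 14 hours, 4°C). We will read twelve equal fractions by refractometry and calculate density at 20°C as 0.998 + 0.0038w + 0.000017w² g/mL, where w is weight percent sucrose.

Equal volumes will be immunoblotted within the linear detection range. Each fraction's tonoplast share will be its V-ATPase signal divided by the sum across fractions. Preparative steps will lie just outside the peaks of both treatments, and their interface will be analysed.

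Acceptance will require both enrichment and recovery of most V-ATPase. Plasma membrane, thylakoid, mitochondrial and endoplasmic reticulum markers will be reported so that changing contamination is not mistaken for regulation.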